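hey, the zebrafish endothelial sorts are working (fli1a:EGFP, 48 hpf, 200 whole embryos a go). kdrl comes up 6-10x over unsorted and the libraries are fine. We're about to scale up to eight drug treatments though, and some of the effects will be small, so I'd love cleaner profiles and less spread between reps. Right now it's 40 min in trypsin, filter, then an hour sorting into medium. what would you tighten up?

I'd tighten the time from embryo to lysis first, because warm digestion and waiting in medium both add variable stress responses. Deyolk by pipetting in calcium-free Ringer's, then add collagenase to the trypsin and aim for 15 to 20 minutes at 28°C, triturating every five. Quench with serum, keep everything cold, and sort a fixed number of cells straight into TRIzol LS or RLT Plus. If fosab and egr1 stay high, try cold-active Bacillus protease.

For purity, use singlet and viability gates, and plot GFP against a neighbouring channel to exclude autofluorescence. Bear in mind that fli1a also labels pharyngeal arch crest and some blood cells. Check dlx2a in your existing data, and if it's substantial, sort double positives with kdrl:mCherry. Removing heads also helps if you only need trunk vessels.

With eight drugs, day effects could easily swamp small responses. Split pooled clutches across treatments, include vehicle every day, randomise the order and stagger digests so samples wait equally. Aim for five or six replicates, with day in the model. If eight won't fit in a session, run balanced subsets. Check staging too, since a slight delay can look like a drug response.

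Compare old and new preps on one split clutch before scaling up, then keep the protocol and gates fixed.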